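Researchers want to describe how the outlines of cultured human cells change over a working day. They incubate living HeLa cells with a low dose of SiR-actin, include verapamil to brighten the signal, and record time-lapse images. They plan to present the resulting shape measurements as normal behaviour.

The telling detail is that living HeLa cells receive both SiR-actin and verapamil.

**1. Why does that matter?**

SiR-actin stabilises filaments, and the pair can trigger blebbing within an hour, distorting the outlines.

**2. Would a low dose without verapamil be safe?**

It may not be, since six hours at just 100 nM can yield blebs and aggregates.

**3. What should they use?**

They should add the weaker-binding SiR-XActin at 0.5–1 µM about two hours beforehand, with no verapamil and no wash. It labels evenly while disturbing actin much less.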